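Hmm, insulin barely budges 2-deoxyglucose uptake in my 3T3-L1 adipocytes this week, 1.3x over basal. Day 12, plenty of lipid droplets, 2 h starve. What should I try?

My best bet is high basal uptake squeezing the ratio, so I'll first compare raw counts with a good run. I'll also include 20 µM cytochalasin B wells, since unsubtracted background alone can flatten the response.

If basal is up, I'd suspect leftover differentiation insulin or stressed cells. I'll give them at least 48 hours without insulin, wash gently with warm buffer, and starve for 2 to 4 hours in serum-free DMEM with 0.2% BSA. After 30 minutes in glucose-free KRH, I'll add 100 nM insulin for 20 minutes, then 0.1 mM labeled 2-deoxyglucose for just 5 minutes to stay linear, and stop with ice-cold washes.

If basal is normal and the stimulated counts have dropped, the insulin is the likelier culprit, especially as this started this week. I'll make a fresh stock in 10 mM HCl, dilute it in buffer containing BSA, and run old against new, with spare wells for phospho-Akt. If only the new stock works, that settles it. If neither raises phospho-Akt, the cells are resistant, while good phospho-Akt with poor uptake points to GLUT4 or the assay itself.

Droplets don't guarantee good GLUT4 expression, so if I'm still below about fourfold, I'll check mycoplasma and any new serum lot, thaw an earlier passage, and assay on days 8 to 10.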